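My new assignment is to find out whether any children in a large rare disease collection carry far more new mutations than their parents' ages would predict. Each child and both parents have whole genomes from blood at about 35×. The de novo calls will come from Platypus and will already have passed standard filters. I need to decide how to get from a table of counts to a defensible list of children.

The parental DNA comes from blood, and the caller treats it as the genotype each parent was born with. When most of a parent's blood cells lose the transmitted allele across a region, the child's inherited variants there look new. That gives hundreds of false calls on top of the usual 60–70, and standard filters let them through. It is rare overall, but I should expect it to explain roughly half of my extreme outliers. Most of the others will be true hypermutation, so I can't write off the whole tail as bad sequencing either.

First I need the outliers. I'll regress counts on both parental ages, using a negative binomial model with an identity link. I'll test studentized residuals against a t distribution with N − 3 degrees of freedom and flag high ones at P < 0.05/N, where N is the number of trios.

Next comes the part that will change my list most. I'll plot each outlier's calls by position and look for a cluster on one chromosome. Inside any cluster, I'll calculate the ratio of heterozygous to homozygous genotypes for each parent. I'm looking for a drop in one of them, together with a few alternate reads at the called sites. That approach covers deletions and copy-neutral events alike. Where clustering and loss of heterozygosity coincide, the calls are probably inherited and I'll exclude the trio.

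For the other outliers, I'll inspect reads and data quality before making anything of phasing, allele fractions or signatures.

Then I'll refit without the artifactual and poor-quality trios, because they distort the model and can hide a few real outliers. Anyone newly flagged gets the same inspection. The list I hand over will contain the children who exceed the threshold in the refitted model, have sound reads and show no cluster over a parental loss.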